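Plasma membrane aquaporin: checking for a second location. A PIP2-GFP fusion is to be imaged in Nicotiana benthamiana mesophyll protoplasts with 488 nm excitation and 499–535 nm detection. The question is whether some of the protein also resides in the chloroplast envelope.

Most people first look for green rings around red chloroplasts. However, chloroplasts produce such rings themselves at these settings, even though chlorophyll's emission peak is far away. The pigment responsible is unidentified, so do not rely on subtracting the red channel.

Use lifetime imaging to compare the ring with GFP at the plasma membrane. Alternatively, image identically treated GFP-free protoplasts at the same settings. Accept envelope localization only if the ring contains GFP's lifetime or clearly outshines the control, and lies on that membrane. Otherwise, report the plasma membrane alone.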